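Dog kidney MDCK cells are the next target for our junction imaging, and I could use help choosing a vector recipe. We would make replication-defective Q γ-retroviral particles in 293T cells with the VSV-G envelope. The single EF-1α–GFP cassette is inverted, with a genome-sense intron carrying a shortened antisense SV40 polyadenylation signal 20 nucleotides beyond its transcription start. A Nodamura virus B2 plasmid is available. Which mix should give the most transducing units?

Settle this with a small comparison before scaling up. B2 suppresses RNA interference, and your intron is meant to truncate the opposing transcript, but their benefits need not add. In ecotropic (rodent-targeting) Q made in 293T cells, B2 lowers the titer of this intron-bearing EF-1α design. If that carries over to VSV-G, including it would waste yield.

Make three matched preparations of each mix: your vector and packaging plasmids alone, those plus B2 plasmid at half the transfer plasmid's mass, and those plus an equal mass of empty CMV plasmid in place of B2. Titer on MDCK cells below 25% GFP-positive, calculating units per mL as positive fraction × cells seeded ÷ mL of supernatant.

Drop B2 if it lowers titer or changes nothing. If empty plasmid hurts just as much, also minimize extra DNA.

The scientist wrote back, "Does anyone understand why two helpful things would clash?"

The expert replied, "The cause is unresolved. B2 protein might impede packaging, or its plasmid might burden the transfection or compete with the CMV promoter driving the genome. You can choose without knowing. Use B2 only if it beats the mix with nothing added."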